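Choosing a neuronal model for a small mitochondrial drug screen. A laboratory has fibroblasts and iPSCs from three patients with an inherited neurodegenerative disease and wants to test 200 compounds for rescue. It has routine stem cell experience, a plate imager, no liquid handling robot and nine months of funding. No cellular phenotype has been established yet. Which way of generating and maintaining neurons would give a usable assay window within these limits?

I would use doxycycline-inducible NGN2 neurons, made in large frozen batches. They are fast and uniform, which gives a modest phenotype its best chance of showing.

Make stable piggyBac pools from the patients and three controls, isogenic if available. Induce with 2 µg/mL doxycycline for three days and freeze. Thaw about 20,000 cells per well into the inner wells of 96-well plates coated with polyornithine and laminin. Maintain in Neurobasal with B-27, BDNF and NT-3, change half twice weekly and assay at days 14 to 21.

Allow two months for banking and three for finding a phenotype. Move some wells of every line to B-27 minus antioxidants from day 5 after starting induction, since antioxidants may mask a mitochondrial defect. This varies between labs and may not hold for your disease, so compare TMRM (about 20 nM) and survival against standard medium, and wait until about day 21 before calling it negative. Also try galactose replacing glucose, since glycolysis can hide mitochondrial defects. Add a rotenone titration if needed. Look for separation across three batches, ideally with Z′ above 0.4.

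Screen the strongest line at 5 µM in duplicate, about eight plates and manageable by multichannel, then confirm dose responses in all three patients.

Test the fibroblasts in parallel. If neurons give no window by month five, screen fibroblasts or neural progenitors, whichever shows a defect, and validate in neurons. Directed differentiation is better if the disease targets a particular subtype and you already have that protocol working.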